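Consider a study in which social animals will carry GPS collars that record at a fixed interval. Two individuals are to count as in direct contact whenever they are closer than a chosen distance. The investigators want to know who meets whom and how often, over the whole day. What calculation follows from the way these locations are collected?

Fixes sample movement intermittently, so they miss encounters. Fitting a continuous-time correlated random walk to each individual supplies estimated positions every minute.

Divide time into windows one fix interval long. For a given pair, let a = 1 when the fixes show contact and b = 1 when any predicted minute does, with both otherwise 0. The two rates are mean(a) and mean(b).

Estimated positions need not coincide with fixes, so a = 1 does not guarantee b = 1. Rates do fall for some pairs in certain wild pigs and mule deer tracked half-hourly. Elsewhere, the sign of D = mean(b) − mean(a) has to be checked. Compute it per pair, since one pair's gain can offset another's loss.

Where D is negative, rescore a few high-contact pairs with common fixes, timestamps, threshold, time tolerance and daily denominator. Then calculate the surviving fraction, S = Σab/Σa. If S is near 1, adopt the consistently scored interpolated rates. Wherever losses remain, publish mean(a) and mean(b) together.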